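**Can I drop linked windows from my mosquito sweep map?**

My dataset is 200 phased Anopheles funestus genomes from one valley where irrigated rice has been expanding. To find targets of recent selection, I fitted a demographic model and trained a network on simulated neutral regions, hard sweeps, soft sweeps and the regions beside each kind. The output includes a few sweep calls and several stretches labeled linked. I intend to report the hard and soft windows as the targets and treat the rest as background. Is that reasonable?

**Accepted answer**

That map could report directly selected loci as background. Standard training sweeps all run to fixation, whereas some in your valley may be midway. Faced with a half-finished hard sweep, such a network usually answers "linked," even if the target sits exactly in the middle. It rarely answers "soft." A plausible reason is that both a partial sweep and a completed sweep's flank contain one frequent haplotype amid diverse others. Partial soft sweeps, meanwhile, often pass as neutral.

The essential repair is to give the network nine labels: your five, partial hard, partial soft, and a linked label for each newcomer. Roughly three quarters of partial hard sweeps may then be identified, with the original five about as accurate as before. Expect nearer half for partial soft sweeps.

To build the training set, run about 2,000 simulations per label under your demographic model. Cut each region into 11 subwindows, placing the selected site centrally for sweeps and in a randomly chosen flanking subwindow for linked cases. Sample the endpoints of partial sweeps uniformly between 0.20 and 0.99, and let soft sweeps start at frequencies up to 0.20. Give the simulations your real missing-site masks and estimated mispolarization rate.

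For features, use diversity, frequency-spectrum and linkage statistics together with iHS and SAFE summaries. Those last two need phased data, and iHS alone is poor at pinpointing targets. Normalize every statistic across the subwindows, stack related ones in neighboring rows, and fit a convolutional network.

Results across labs are mixed, so confirm the benefit yourself. Run both networks on held-out simulations of all nine kinds, and tabulate calls without merging types or positions. If one allele frequency particularly interests you, simulate it separately.

Then rescan and revisit those linked stretches. Allow for some confusion between adjacent windows and for lower accuracy where diversity is very low. Balancing selection and introgression remain possible explanations for partial calls.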